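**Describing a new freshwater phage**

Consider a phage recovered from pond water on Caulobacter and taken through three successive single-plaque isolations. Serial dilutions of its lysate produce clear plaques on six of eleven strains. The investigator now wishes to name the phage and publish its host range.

A host range belongs to the tested stock until purity is independently established. Successive isolations can carry two unrelated phages along, and their hosts then appear as one list. Assemble the stock's sequence reads de novo, inspecting every well-covered contig, and measure many intact particles by electron microscopy. Where two genomes and two particle classes appear, pair them provisionally using tail A / tail B ≈ tape measure gene length A / gene length B. This requires tails that differ well beyond measurement scatter. Assign hosts by genome-specific PCR of plaques, with uninfected lawns as controls.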